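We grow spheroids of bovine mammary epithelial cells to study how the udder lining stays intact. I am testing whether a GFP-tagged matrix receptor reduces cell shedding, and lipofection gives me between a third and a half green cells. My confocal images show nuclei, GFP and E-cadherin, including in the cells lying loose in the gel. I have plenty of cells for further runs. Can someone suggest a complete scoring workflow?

Grow separate spheroids transfected with GFP alone, matched for size and efficiency, and use them as the baseline for every comparison. The nongreen cells in your receptor spheroids cannot do that job, because they share contacts, gel and medium with expressers. If the receptor causes them to shed, green cells will look well anchored by comparison, and you could report protection from a construct that does harm.

With those controls in place, proceed as follows.

1. Record each cell's GFP status and whether it is interior, at the edge or detached.
2. Calculate S = detached cells / counted cells for the whole population, the green cells and the nongreen cells.
3. Take S(receptor) − S(GFP alone) for each group. These give the overall effect, the effect in expressers including any influence from their surroundings, and the effect on neighbors. Subtraction works even if controls shed nothing. Avoid green-to-nongreen ratios, even when normalized to the control's ratio.
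4. Make the same three comparisons for junctional E-cadherin, with fixed acquisition settings and matched positions. Do not scale intensities to adjacent nongreen cells.
5. Stain for vimentin and N-cadherin too, because partly mesenchymal cells can keep their E-cadherin.
6. Measure circularity as 4π × area/perimeter², which drops as strands grow out. Spheroid area and bulk blots can miss the response.
7. Compute the differences for each independent transfection, and use their spread in a pilot to decide how many you need. Present the overall change before the subgroups.

Support for neighbor effects of this kind comes mostly from qualitative carcinoma imaging, and the mechanism is unknown. Nongreen cells may also be faint or former expressers. To check in your system, mix separately labeled, never-transfected cells with each set of transfectants and score their shedding. Until then, describe a change in nongreen cells as consistent with an effect on neighbors. If they demonstrably behave like those in the control cultures, comparisons within a spheroid are reasonable.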